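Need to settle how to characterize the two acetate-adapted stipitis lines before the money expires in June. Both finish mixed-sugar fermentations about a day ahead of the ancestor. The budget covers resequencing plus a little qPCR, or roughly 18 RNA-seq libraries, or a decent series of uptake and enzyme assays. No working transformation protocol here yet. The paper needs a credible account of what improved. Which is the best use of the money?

I'd spend it on uptake and enzyme assays. Without transformation, mutations and expression changes remain candidates, whereas physiology can directly show what improved.

1. Start with fermentation time courses for all three strains, with and without acetate, in biological triplicate. Measure sugars, acetate, ethanol, xylitol and biomass to see whether the saved day comes from a shorter lag, a quicker switch to xylose, faster specific consumption or acetate removal.
2. Measure glucose and xylose uptake where the curves diverge, using six to eight concentrations if you want kinetics. Also compare xylose consumption by dense, washed suspensions of glucose-grown and xylose-grown cells, harvested before the sugar runs out, with and without acetate. Adaptation may have improved the switch to xylose, which already induced cells would hide. An advantage only after glucose growth points to that.
3. Assay xylose reductase with both NADH and NADPH, xylitol dehydrogenase and xylulokinase from the same cultures. If the advantage appears only with acetate and isn't in the switch, prioritize acetate consumption and intracellular pH instead.

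Within each comparison, keep preculture, pH and aeration identical across strains, since oxygen differences alone can swamp a strain effect in stipitis.

Resequencing is the better choice if you already have that physiology or the journal expects a genetic basis. RNA-seq wins if your curves already point to altered regulation, though 18 libraries only covers three strains in two conditions in triplicate.

Freeze spare pellets at -80 °C for later DNA and RNA work, and get a quote for three genomes anyway, as they may fit within leftover funds. Check whether June is the deadline for ordering or for delivery.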